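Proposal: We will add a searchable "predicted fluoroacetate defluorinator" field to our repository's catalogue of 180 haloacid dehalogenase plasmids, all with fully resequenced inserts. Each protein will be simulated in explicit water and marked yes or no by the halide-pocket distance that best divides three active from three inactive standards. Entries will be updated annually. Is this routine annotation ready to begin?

Review: Misidentified clones are the usual hazard in a catalogue, but resequencing covers that.

My concern is that the rule is judged on the very examples used to fit it. With so few, some threshold will often look convincing even when the quantity says little about function. Your six standards could thus divide perfectly while the 180 entries are widely mislabelled, and users filtering on "yes" would never request the active enzymes marked "no".

Please replace this step before starting. Simulated pocket distances don't dependably separate defluorinators in this family, and phylogeny is no fallback. Since residues away from the active site, especially the C-terminus, help to set specificity, train a random forest on untrimmed, aligned sequences of assayed positives and negatives. Assess it with entire clusters withheld. If it predicts well, publish its probabilities, flag those above about 0.8 as promising, and state that validation is limited. Reserve "yes" and "no" for enzymes whose fluoride release has been measured.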